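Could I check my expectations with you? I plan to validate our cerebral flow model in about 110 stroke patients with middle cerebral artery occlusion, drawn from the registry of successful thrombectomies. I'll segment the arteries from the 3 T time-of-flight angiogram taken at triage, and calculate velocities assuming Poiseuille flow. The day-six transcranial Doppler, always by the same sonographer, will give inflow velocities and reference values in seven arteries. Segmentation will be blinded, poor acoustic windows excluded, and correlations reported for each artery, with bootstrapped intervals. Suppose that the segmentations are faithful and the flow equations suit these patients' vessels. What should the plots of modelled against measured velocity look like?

What stands out to me is that the thrombectomy falls between your two measurements. The triage angiogram shows a blocked middle cerebral artery, with little or no signal beyond the clot, whereas the day-six Doppler examines an artery that has been reopened. A faithful segmentation will therefore give you a network the patient no longer has, and because you selected successful thrombectomies, that applies to nearly everyone.

Would day-six inflows rescue it? I don't think so, because they set how much blood enters, while the geometry decides where it goes. The model will give zero flow, or no value at all, in the treated artery, where Doppler will find roughly 50 to 100 cm/s. That plot should be a band near zero modelled velocity, with little meaningful correlation.

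The restored carotid inflow also has to go somewhere, so the model will push it through the anterior cerebral artery on that side and any communicating arteries. Those velocities will tend to be overestimated, lying above the identity line. The opposite side and posterior circulation should agree better, depending on how connected the circle of Willis is. Blinding and bootstrapping won't remove any of this bias.

I'd build the networks from angiograms taken after thrombectomy, as close to the Doppler as possible. If those don't exist, validate in patients whose vessels stayed unchanged between examinations, since these plots could make a sound model look poor.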